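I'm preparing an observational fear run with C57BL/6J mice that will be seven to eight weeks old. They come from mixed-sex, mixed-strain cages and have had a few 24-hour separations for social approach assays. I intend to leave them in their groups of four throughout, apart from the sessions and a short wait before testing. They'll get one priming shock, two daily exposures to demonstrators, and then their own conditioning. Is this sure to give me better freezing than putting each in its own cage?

Keep them in their groups, as you propose. For mice of this age, background and history, you should expect more freezing during direct conditioning than you would get by housing them alone from the day before habituation until testing. That solitary period lowers freezing, mainly once the observers' own tone–shock trials are under way.

Return each observer to its cagemates after the first exposure. After the second, about 15 minutes alone before the test is fine, as enhanced freezing survives that wait. Choose a shock that leaves freezing below ceiling, so that differences remain visible.

Higher freezing does not by itself guarantee better social learning, since isolation may either reduce the boost from witnessing distress or lower conditioning or freezing in general. To measure the social contribution, include group-housed observers exposed to tones only. Score the opening tone-only responses separately from those after direct shocks start, and use the former as your cleaner measure of socially acquired fear.

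Go ahead with the groups of four, and keep every separation brief.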